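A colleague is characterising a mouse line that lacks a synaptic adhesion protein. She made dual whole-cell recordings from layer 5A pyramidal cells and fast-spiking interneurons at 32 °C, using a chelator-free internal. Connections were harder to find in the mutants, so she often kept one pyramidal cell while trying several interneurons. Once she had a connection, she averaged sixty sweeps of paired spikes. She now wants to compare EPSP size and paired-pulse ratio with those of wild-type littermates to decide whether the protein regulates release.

The main weakness is that the mutant pyramidal cells had probably been dialysed longer when they were measured. At the corresponding rat connection, presynaptic dialysis appears to increase release probability without any added chelator. EPSPs grow to almost twice their size within about half an hour, while failures and paired-pulse ratio decline. A longer search could therefore make a normal synapse look like a high-release mutant, or conceal a real deficit.

That size and timing apply to rat slices at room temperature with a gluconate internal, so she must establish what happens in her warmer mouse slices.

1. She should recover each cell's break-in time and label every sweep with the time elapsed. If the genotypes barely overlap, the existing data cannot separate genotype from dialysis.

2. In both genotypes, she should follow promptly found, untreated pairs for about 50 minutes, giving paired spikes every 7–10 seconds and rejecting access resistance changes above 15%.

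3. She should bin amplitudes by five sweeps and normalise to the last ten minutes to locate any plateau. Within pairs, she should compare early and late values of mean EPSP2/mean EPSP1 and of failure fraction, particularly in connections that start out unreliable.

4. If there is drift, she should keep an interneuron for at least 45 minutes and patch a new connected pyramidal cell. In other recordings, she should keep the pyramidal cell and change the interneuron. Whichever replacement restarts the drift marks its likely source. She cannot simply assume polyamine washout or adopt the rat explanation, which rests on few recordings and does not even extend to the stable layer 2/3 connection.

5. She should compare genotypes at equal times from the responsible cell's break-in, using an early window and 50–100 flat plateau sweeps.

Both windows belong in the report. The early one is probably closer to the intact synapse, and a genotype difference is most convincing if it holds in both.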